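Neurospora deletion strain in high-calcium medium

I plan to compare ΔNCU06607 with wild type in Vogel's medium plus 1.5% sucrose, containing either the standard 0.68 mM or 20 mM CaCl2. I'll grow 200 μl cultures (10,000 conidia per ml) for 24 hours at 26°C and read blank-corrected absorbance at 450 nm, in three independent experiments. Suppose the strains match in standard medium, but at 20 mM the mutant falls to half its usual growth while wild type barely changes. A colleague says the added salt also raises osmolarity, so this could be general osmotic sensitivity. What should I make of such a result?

Let's follow a conidium into the well. Vogel's salts and sucrose already surround it with roughly 200 mOsm. Adding 19.3 mM CaCl2 contributes at most about 58 mOsm more. The spore adjusts to that small step early on, then germinates and grows for many hours. Osmotically sensitive Neurospora mutants are usually challenged with several hundred millimolar salt or more, so ours would need extraordinary sensitivity to lose half its growth here.

Meanwhile, its total external calcium has risen about thirtyfold. Hour after hour, its hyphae must export or sequester incoming calcium to keep cytosolic levels low, and that burden persists until we read the plate.

We should also ask whether it actually meets all that calcium, since citrate binds some and phosphate may precipitate some. That lowers the free dose, but both strains face the same medium and phosphate remains in excess. Blanks matched to each medium should account for any haze, which would hardly halve the reading for just one strain.

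So we should read this as a calcium-sensitive growth defect, consistent with NCU06607 contributing to calcium tolerance. General osmotic sensitivity is unlikely. Adding about 30 mM NaCl or 55 mM sorbitol instead would answer your colleague directly, and we would expect the mutant to grow normally in either.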